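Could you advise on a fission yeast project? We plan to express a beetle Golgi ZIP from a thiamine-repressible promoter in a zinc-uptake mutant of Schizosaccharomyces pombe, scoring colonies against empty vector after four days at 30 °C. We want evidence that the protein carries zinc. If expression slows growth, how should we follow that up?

Your protein sits between two compartments of the same cell. Anything that moves a nutrient across such a boundary makes one side poorer and the other richer, and either change can slow growth.

Here the Golgi would lose zinc and the cytosol would gain it. Because the host takes up zinc badly, it is natural to count the gain as a benefit, and to blame a starved Golgi or the burden of a foreign protein. You could then discard a working transporter. Yet an ER/Golgi ZIP can slow even uptake-deficient budding yeast, apparently by putting too much zinc into the cytosol. That rests on one insect protein, so in your organism it is a suspicion to test.

Spot both strains on thiamine-free medium with and without TPEN, a chelator that enters cells. EDTA mainly restricts the zinc outside them. Borrow 20 µM from budding yeast as a starting dose, and lower it if the vector strain struggles. Require the ZIP strain itself to grow better, since harming the control also narrows the gap. Added zinc is a weaker test, because a sick strain may get sicker from an unrelated second stress. Removing zinc should not relieve an expression burden, so if TPEN rescues growth, report that as consistent with zinc transport into the cytosol.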